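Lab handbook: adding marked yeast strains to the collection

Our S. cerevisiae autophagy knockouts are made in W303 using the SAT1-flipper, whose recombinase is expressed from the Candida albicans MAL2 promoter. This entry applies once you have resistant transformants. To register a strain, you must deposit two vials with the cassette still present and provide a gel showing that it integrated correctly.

Most people would start a selective overnight culture, but these strains multiply poorly in nourseothricin broth. Work from plates.

1. Streak on YPD agar with 10 or 75 µg/mL nourseothricin, since both permit propagation. Include the parent to prove that selection works.
2. Grow selective patches from single colonies for one to two days, because this supplies cells without letting sensitive ones build up.
3. Scrape straight into 15% glycerol for the vials and water for DNA, so that neither requires broth.
4. Revive on selective agar, because glucose alone cannot reliably prevent excision.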